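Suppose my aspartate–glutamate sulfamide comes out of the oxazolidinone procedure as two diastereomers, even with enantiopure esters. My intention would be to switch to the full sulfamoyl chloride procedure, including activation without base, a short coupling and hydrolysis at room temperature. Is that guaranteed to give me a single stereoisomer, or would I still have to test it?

Such mixtures may form through epimerization during long heating with base, although oxazolidinone preparation or deprotection could also be responsible. Your plan is the right first attempt, but it is no guarantee. The chloride route gives one set of carbon signals after purification, yet routine NMR can miss a little epimer. Follow the procedure in full, because several things change together. Then spike a sample with a reference made from one partner's opposite enantiomer to confirm resolution, and measure the unspiked crude and purified products. Accept the batch if you find only one diastereomer.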